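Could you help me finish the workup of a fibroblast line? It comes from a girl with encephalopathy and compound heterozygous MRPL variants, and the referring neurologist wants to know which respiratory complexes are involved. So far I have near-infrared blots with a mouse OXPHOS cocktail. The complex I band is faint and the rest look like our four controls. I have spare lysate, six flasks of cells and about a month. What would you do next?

Spend the month resolving complex IV. Your cocktail judges it by MT-CO2, which can look healthy in mitoribosomal disease despite deficient enzyme activity. A combined defect would then pass for complex I alone.

1. Expand the flasks now and submit pellets for respiratory chain enzymology. This has priority, because activity below the reference range establishes deficiency.
2. Rerun the spare lysate with rabbit anti-COX4 in your second fluorescence channel, which separates it from nearby NDUFB8. Correct for loading with total protein. This nuclear-encoded subunit can reveal loss that MT-CO2 misses, and a reproducible drop below the control range counts as reduced abundance.
3. If proteomics is available, plot each subunit's log2(patient/control mean) by complex. Groupwide shifts can also expose mild complex III loss. Complex II should be preserved.

Tell the neurologist that complex IV remains undetermined, and clear it only with normal activity plus several normal subunits. Too few patients have been described to say how often the markers disagree, but an intact MT-CO2 band does not weaken the genetic diagnosis.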